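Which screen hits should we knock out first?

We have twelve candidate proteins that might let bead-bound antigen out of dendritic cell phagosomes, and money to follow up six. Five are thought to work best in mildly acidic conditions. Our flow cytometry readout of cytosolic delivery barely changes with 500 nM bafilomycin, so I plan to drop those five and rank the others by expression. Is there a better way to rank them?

Best answer: Keep those five for now. Bafilomycin can leave phagosomes mildly acidic, which is just where they would work. Your result argues only against a need for strong acidification. Experience with the drug differs between labs, so test your cells before cutting the list.

Run a time course with matched pHrodo beads, excluding external beads by antibody staining on ice. At each time, calculate (drug signal − starting signal)/(vehicle signal − starting signal). A value reliably above zero indicates leftover acidification, although an actual pH requires calibration with ionophores in known buffers.

Next, compare delivery under vehicle, bafilomycin and ammonium chloride. Use the lowest base concentration that flattens the pHrodo curve, keep it in throughout, and confirm that it spares the reporter. Titrate the cargo at constant total protein to learn what loss you could detect.

If delivery survives both treatments with verified neutralisation, move the five down your ranking. If only ammonium chloride blocks it, keep them in contention. That pattern would not prove that they need acid to release antigen, because the base also swells compartments and alters trafficking.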